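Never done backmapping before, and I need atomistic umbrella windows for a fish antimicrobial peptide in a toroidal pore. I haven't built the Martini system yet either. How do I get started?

Build and equilibrate the pore in Martini, then backmap one snapshot per window. I'd use GROMACS, Martini 3 and CHARMM36m, and take a single frame through the whole process first.

Start with an experimental or predicted peptide structure, checking terminal amidation and histidine protonation, since many fish peptides are histidine-rich. Convert it with martinize2, assigning a continuous helix if experiments indicate membrane-spanning helices, and keeping a kink only if there's evidence of a sharp bend in the pore. In Martini 2, a hinge can trap U shapes that survive backmapping and raise the pore free energy even when the profile looks converged. This may not hold for your peptide or Martini 3, so count spanning and U-shaped copies before and after backmapping.

Use insane to build about 300 to 400 lipids, perhaps 3:1 POPC/POPG unless your experiments dictate otherwise, with 150 mM NaCl. Place four to six peptides across the membrane around a hole held open by a cylindrical flat-bottomed restraint on the lipid tails. Equilibrate for about 1 µs at 20 fs, checking that headgroups line the pore.

Choose your umbrella coordinate before generating snapshots. Hub's chain coordinate suits pore nucleation but needs a modified GROMACS or a PLUMED implementation, while peptide depth suits insertion. Pull slowly along it and save 25 to 30 frames.

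CG2AT2 is the easiest converter to start with, while backward gives more control over unusual lipids. Minimise, release position restraints over a few nanoseconds, and check chirality and cis peptide bonds. Keep the umbrella on throughout so the pore doesn't close. Budget 100 to 200 ns per window, discard the early drift, and check histogram overlap and convergence before trusting the WHAM profile.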